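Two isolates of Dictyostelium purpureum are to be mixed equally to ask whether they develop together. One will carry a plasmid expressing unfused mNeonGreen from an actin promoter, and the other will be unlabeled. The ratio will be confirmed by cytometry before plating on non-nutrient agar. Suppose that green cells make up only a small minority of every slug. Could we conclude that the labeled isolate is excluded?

This design identifies one population by a marker and the other by its absence, across a major change in cell state. Such a change can alter which proteins a cell keeps. Whenever the marker is among those discarded, its bearers are silently counted as members of the other group.

A labeled amoeba that went dark during development would thus be scored for the rival isolate. The error runs entirely toward apparent exclusion, and cytometry before plating cannot reveal it. Nor do a few bright cells vouch for the rest, since a failing reporter can leave just such a scattering.

There is a particular reason for doubt. In the related D. discoideum, mNeonGreen whose C-terminus is free, as it always is when unfused, can be bright during growth and visible in very few slug cells. Degradation is the probable explanation. Laboratories disagree about the effect, and it is not established in D. purpureum, so it needs testing before exclusion is claimed.

Develop the labeled isolate alone and inspect whole slugs. If these too are mostly dark, the mixture says nothing reliable about exclusion. Alongside it, test the yellow protein Achilles with the same vector, promoter and settings, comparing growing cells with about ten slugs. A fusion could be rebuilt with mNeonGreen ahead of its partner, but a marker that stands alone calls for Achilles. Repeat the mixture with it once unmixed slugs prove to be labeled throughout.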